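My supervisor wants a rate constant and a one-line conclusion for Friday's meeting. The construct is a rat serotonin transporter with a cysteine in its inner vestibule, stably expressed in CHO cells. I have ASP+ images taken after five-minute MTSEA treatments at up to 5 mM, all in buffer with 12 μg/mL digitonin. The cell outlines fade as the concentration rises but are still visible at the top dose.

Writing "the modified transporter still binds" could credit modified protein with signal from protein that never reacted. A quick fit could also mistake slow reagent entry for a slow cysteine. I have only one detergent dose, and 5 mM of supposedly permeant MTSEA does not prove access.

So I need fresh curves, from 1 μM to 5 mM, at 0, 12, 20, 30 and 45 μg/mL digitonin. After washing, I will measure ASP+ on the outlines only, subtract the 10 μM fluoxetine background, and scale each curve to its own digitonin-only wells. My working dose is the first at which further detergent adds no inhibition. I must also see that dose alone spare membrane binding while nearly stopping APP+ accumulation, or I may just be destroying my readout.

If the parent without the cysteine reacts far more slowly there, I can report k = ln(2)/(300 s × IC50), with IC50 in molar units. Should specific binding persist after both titrations level off, I can propose a partial effect. Until then, my line for Friday is that the extent of modification is unknown.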